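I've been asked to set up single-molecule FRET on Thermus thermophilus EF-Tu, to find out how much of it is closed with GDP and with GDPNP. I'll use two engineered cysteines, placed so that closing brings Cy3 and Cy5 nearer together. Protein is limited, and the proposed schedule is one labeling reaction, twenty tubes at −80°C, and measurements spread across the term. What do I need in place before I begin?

Ordinarily I would flash-freeze in glycerol and trust a single thaw, but that leaves me unable to tell whether a high-FRET peak came from handling. With E. coli EF-Tu labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647, freezing and thawing can apparently add an unpredictable population at about 0.9 to 1, even in 25% (w/v) glycerol. That is anecdote, and whether it carries over to my protein and dyes is an open question. Still, I could mistake such a peak for closing, so I want to check.

My first measurement must be on freshly labeled protein, before any is frozen. I'll use GDP, which should favor the open form and expose unexpected high FRET. I'm looking for a reproducible, mainly open histogram without a distinct population above about 0.9.

I'll borrow the E. coli incubation as a starting point: 0.5 to 1 μM protein with 10 mM nucleotide for two hours at 37°C, followed by dilution to 50 to 100 pM in 1 mM nucleotide. There are hints that measuring immediately after adding GDP overstates closing. I'll extend the wait until the ratio stops changing, though that won't tell me whether thawing is safe.

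Next I'll freeze a few trial aliquots and keep unfrozen portions for the same time, with and without glycerol, since the cause is unresolved. I'll compare their fractions above 0.9 with GDP. If only thawed samples rise, I won't freeze. If unfrozen ones rise too, I'll shorten storage, or change buffer if the rise is limited to glycerol portions. If thawed samples consistently match fresh ones, freezing is reasonable for this protein.

I'll hold off on the twenty tubes and work with fresh material until I know. After that, each thawed tube gets used only if its GDP histogram matches my never-frozen reference.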